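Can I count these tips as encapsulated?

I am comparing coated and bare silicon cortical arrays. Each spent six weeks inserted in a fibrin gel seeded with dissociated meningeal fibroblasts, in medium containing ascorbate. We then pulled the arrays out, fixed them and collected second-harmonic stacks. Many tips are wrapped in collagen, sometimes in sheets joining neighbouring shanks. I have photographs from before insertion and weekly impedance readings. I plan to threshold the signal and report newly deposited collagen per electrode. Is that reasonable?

Top answer: Yes, go ahead. Collagen on tips is ambiguous when an array has been pulled from a brain, because existing pia can come along and pass for scar. There you would compare vessels in the tissue with a pre-implant photograph of the cortex, then consult spike recordings about penetration. Your arrays were in fibrin with dissociated cells. There was no pia or preformed collagen membrane to pick up, so the fibrillar collagen was laid down during culture.

An ordinary analysis will do:

1. Image each whole array before cleaning, keeping laser power, polarization, detector gain and slice spacing constant.
2. Measure background on unused arrays of both types and on cell-free fibrin. Silicon and coatings can contribute signal of their own.
3. Choose a threshold from those blanks and fix it before comparing groups. Have someone conceal the group labels if possible.
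4. Define an equally sized region around every tip and calculate coverage as collagen-positive voxels divided by all voxels in that region outside the electrode. For a yes-or-no encapsulation score, set the cutoff in advance.
5. Use side projections to score the shanks and base separately. Add a nuclear stain if you also want cell counts.
6. Summarize each array, and compare coatings using independent gels as replicates. Neighbouring tips share a culture and are not independent observations.
7. Plot coverage against each electrode's change in impedance, keeping track of which array it belongs to.

Withdraw all arrays in the same manner, and inspect the vacated gels if you still have them, since a slippery coating may leave more of its deposit behind. You can then report your measurement as newly deposited collagen retained on the electrodes. The photographs are useful for documenting placement, but you have no need to register them to the stacks.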